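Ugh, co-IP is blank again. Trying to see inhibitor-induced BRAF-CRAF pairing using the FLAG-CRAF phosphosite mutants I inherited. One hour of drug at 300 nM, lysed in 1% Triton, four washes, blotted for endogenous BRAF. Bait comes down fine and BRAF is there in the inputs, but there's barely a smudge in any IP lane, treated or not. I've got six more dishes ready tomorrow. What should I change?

My first suspect is that the dimers are falling apart in 1% Triton and four washes, especially as the drug washes out. Next is the drug or dose, followed by the mutants themselves, so tomorrow needs gentler handling and a positive control.

1. Lyse cold in 0.2% NP-40, 50 mM Tris pH 7.5, 150 mM NaCl and 10% glycerol, with protease and phosphatase inhibitors. Bind 1 to 2 mg of fresh lysate for 2 hours, then do three quick washes. Keep drug in the lysis and wash buffers for treated samples.

2. Raise the dose, keeping the one-hour treatment. LY3009120 or naporafenib at 1 µM, or GDC-0879 at 10 µM, makes a good positive control. Vemurafenib is a weak inducer in co-IPs, and paradox breakers such as PLX8394 should give little or nothing.

3. Check which sites are mutated, and send the plasmids for sequencing. S621A loses the 14-3-3 binding that supports dimerization, so a blank could be real, whereas S259A should pair well.

If you can get wild-type FLAG-CRAF into this round, use three dishes for it and three for one mutant, each with DMSO, your drug at 3 to 10 µM, and the positive control. If all six already contain mutants, prioritize DMSO versus the strongest inducer you have. Elute with FLAG peptide, load most of the eluate, and probe for 14-3-3 as well. Blot the inputs for phospho-ERK, since a change in either direction shows the drug is acting.

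If only the positive control works, the issue is your compound, and if only wild type works, it's the mutant. If everything stays blank, RAS-GTP may be too low, so try five minutes of EGF or a RAS-mutant line. After that, I'd crosslink with 1 mM DSP for 30 minutes before lysis, or move to live-cell NanoBRET.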